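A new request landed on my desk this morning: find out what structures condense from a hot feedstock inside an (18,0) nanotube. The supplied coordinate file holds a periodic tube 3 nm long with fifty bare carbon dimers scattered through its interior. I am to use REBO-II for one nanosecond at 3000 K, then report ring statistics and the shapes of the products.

This resembles the simulations in which cyclic hydrocarbons are fused into ribbons. There, tightly bound hydrogen stalls growth, and the C–H bond has to be eased just enough to allow fusion while preserving edge caps. My feedstock is bare carbon, though, so there are no C–H bonds to adjust. The ordinary potential is the appropriate starting point, and my plan is as follows.

1. I will check for overlapping atoms, including across the periodic boundary, and leave the wall flexible.

2. I will couple wall and guest carbons with Lennard-Jones interactions, using ε = 0.00284 eV and σ = 3.4 Å, and minimize the starting coordinates.

3. I will run NVT dynamics with a 0.1 fs step and 0.01 ps damping, ramping at 100 K/ps to 3000 K and holding for 1 ns. Joining dimers releases considerable heat, so I will watch the temperature and the condition of the wall.

4. I will follow cluster sizes, carbon coordination and the counts of pentagons, hexagons and heptagons, using one bond cutoff throughout. Any bonds to the host will be recorded separately.

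5. I will minimize the last frame and classify its contents as chains, open sheets, cages or tube segments. Ring counts cannot settle the shape, so I will also view the structures and calculate the mean distance of the guest atoms from their best-fit plane.

6. I will repeat the calculation with new positions and velocities to see which features recur.

If the carbon curls and closes, I will record that as a legitimate outcome, because closure removes dangling bonds when nothing is available to cap them. If ring counts are still drifting at the end, I will say that the structure is still evolving. My report will describe what this potential produces at this loading and duration, without treating the timings as experimental rates.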